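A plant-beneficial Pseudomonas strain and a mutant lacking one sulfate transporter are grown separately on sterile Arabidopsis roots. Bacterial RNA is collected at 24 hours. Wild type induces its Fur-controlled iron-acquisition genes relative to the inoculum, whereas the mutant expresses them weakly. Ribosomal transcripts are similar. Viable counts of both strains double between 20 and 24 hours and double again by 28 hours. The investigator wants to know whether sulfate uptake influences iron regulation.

Data of this kind arise when wild type turns genes on in a host and a mutant fails to follow. The cause may lie in the regulator or in the conditions the cells experience. In a mutant that has become quiescent, it may instead be a general failure of induction, which normal ribosomal transcripts cannot exclude. That possibility calls for inducing an unrelated reporter in the host, early and at the sampling time. Here, however, the mutant multiplies as fast as wild type right through the sampling period. It must be making new RNA and protein, so the ordinary regulatory analysis can proceed without that test.

First, confirm the difference by RT-qPCR on several Fur targets, using independent biological replicates and reference genes shown to be stable in both strains.

Second, grow both strains in defined medium with high and low iron, varying the sulfur supply separately. This shows whether the altered iron response can be reproduced away from the plant. A difference confined to roots suggests that local conditions contribute.

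Third, test the repressor. Delete fur in both backgrounds, or deplete it conditionally if it is essential, as it can be in pseudomonads. Measure a target transcript in culture and on roots. If removing Fur abolishes the difference between the strains, the result supports Fur-dependent repression. If the double mutant is derepressed in culture but stays low on roots, Fur is not responsible, and other regulators of these genes should be examined.

Fourth, supply a sulfur source that enters by another route and, in a separate experiment, restore the transporter gene. Recovery of expression ties the phenotype to sulfur supply and to the intended mutation.

The conclusion should match the results obtained. Even a Fur-dependent effect may be indirect, for example through a change in the cell's free iron, and rescue alone does not show that the regulator senses sulfur.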